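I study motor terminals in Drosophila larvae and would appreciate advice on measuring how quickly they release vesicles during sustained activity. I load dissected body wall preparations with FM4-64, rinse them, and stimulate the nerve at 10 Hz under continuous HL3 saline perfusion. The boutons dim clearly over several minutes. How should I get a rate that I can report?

First make sure that fusion actually empties vesicles of dye. FM4-64 clings to membranes, and whatever remains at endocytosis goes back inside regardless of perfusion, lowering your apparent rate.

Wash with the β-cyclodextrin scavenger Advasep-7, starting near 1 mM, and above all keep it in the HL3 throughout stimulation. Then repeat with FM2-10, which leaves membranes about thirty times faster. Matching rates support adequate clearance, whereas faster FM2-10 loss means clearance needs improving. This approach comes from hippocampal cultures and results elsewhere are mixed, so verify it in larvae.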